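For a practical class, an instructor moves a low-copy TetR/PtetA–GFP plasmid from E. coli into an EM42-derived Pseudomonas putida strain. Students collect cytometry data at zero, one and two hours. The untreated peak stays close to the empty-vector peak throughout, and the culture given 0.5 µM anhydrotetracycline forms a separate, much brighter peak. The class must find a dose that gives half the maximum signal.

**1. When can an inducer titration be pointless after such a transfer?**

It is pointless when the promoter is already fully active. A TetR/PtetA cassette that behaves well in E. coli can give roughly 1-fold induction on pSEVA221 in EM42-derived cells. This rests on little evidence, and other designs with that name remain inducible, so each cassette and backbone needs checking in its intended host.

**2. Does that concern apply to the class's plasmid?**

No. Untreated cells are nearly as dark as cells without GFP, so the promoter is repressed in this very strain. An always-on cassette would give two overlapping bright peaks. The shift can be read as ordinary induction.

**3. How should the students find their dose?**

They should split one culture across a dilution series of inducer, including zero, and measure all samples at two hours. After confirming that the highest doses reach a plateau, they calculate (sample − uninduced)/(plateau − uninduced) from the medians and interpolate the concentration at which it equals 0.5.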